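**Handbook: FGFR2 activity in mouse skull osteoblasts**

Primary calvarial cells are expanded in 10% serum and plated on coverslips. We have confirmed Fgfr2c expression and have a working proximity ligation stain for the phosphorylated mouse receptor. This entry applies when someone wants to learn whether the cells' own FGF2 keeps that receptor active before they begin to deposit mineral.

Most people would first starve the coverslips overnight to quiet the background. However, this can turn down endogenous FGF2, erasing the activity you want while the added-ligand control still works.

1. Keep the main set in fresh 10% serum and move a matched set to 0.5% for 16 hours. Full serum protects any ligand production that depends on it.
2. Give both sets vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or the combination for 30 minutes, with 5 µg/mL heparan sulfate. These distinguish basal activity, responsiveness and background.
3. Fix, count puncta per nucleus, and stain unstimulated coverslips from each set for FGF2. If both readings drop with starvation, distrust the starved negative. If FGF2 holds steady, low serum is the cleaner choice.
4. Follow a full-serum positive with FGF2 neutralization and knockdown, because you must still identify the ligand and show that the cells supply it.

This precaution rests on limited endometrial cancer evidence, and some cells maintain FGF signaling without serum. Use step 3 to find out how your osteoblasts behave.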